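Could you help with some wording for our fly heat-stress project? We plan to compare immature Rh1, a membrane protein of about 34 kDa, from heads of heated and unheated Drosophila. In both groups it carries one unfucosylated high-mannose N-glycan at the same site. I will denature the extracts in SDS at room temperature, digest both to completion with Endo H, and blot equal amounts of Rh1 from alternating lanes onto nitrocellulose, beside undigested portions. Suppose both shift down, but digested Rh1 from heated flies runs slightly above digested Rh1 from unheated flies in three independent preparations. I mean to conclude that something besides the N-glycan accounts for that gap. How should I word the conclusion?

The inference depends on what Endo H leaves behind. It cuts between the two core GlcNAc residues, leaving one attached to the asparagine. A core fucose could make that remnant differ, but both groups carry a single unfucosylated high-mannose glycan at the same site. Complete digestion therefore leaves identical stubs and erases any original difference in mannose trimming. The undigested portions confirm that both populations were susceptible.

The enzyme and its buffer also bring salt, a pH change and incubation time, but both groups receive these equally. Equal Rh1 loading limits displacement from overloading, alternating lanes guard against uneven migration across the gel, and three independent preparations make a handling accident unlikely. Nitrocellulose only records positions already established during electrophoresis.

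Room-temperature SDS avoids the aggregation that boiling causes in opsins, although it can leave some structure or associated lipid in a membrane protein. A difference in folding or detergent binding could therefore shift the band, as could a covalent modification or altered proteolytic processing. Each of these is something besides the N-glycan, so none threatens the intended conclusion. Describing the gap as a difference in mobility covers them all accurately.

The conclusion is sound and can be stated confidently: "After complete Endo H digestion, immature Rh1 from heated flies migrated slightly more slowly than Rh1 from unheated flies in three independent preparations, indicating that a difference other than the N-glycan accounts for the remaining mobility gap."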